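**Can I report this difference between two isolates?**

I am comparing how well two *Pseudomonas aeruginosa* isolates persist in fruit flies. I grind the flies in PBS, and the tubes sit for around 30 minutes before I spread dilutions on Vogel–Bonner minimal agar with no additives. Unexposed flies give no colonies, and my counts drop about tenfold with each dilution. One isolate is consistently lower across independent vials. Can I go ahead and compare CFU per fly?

**Best answer:** Half an hour in PBS leaves *P. aeruginosa* viable, but can cut its colony counts on LB agar containing triclosan, more for some strains than others. That can imitate a persistence difference. Your plates are Vogel–Bonner agar without triclosan, which recovers PBS-exposed cells well, so this concern does not apply. Keep your protocol and make no correction. Calculate CFU per fly as colonies × dilution factor × homogenate mL ÷ (plated mL × number of flies), then compare log counts with vials as your replicates.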